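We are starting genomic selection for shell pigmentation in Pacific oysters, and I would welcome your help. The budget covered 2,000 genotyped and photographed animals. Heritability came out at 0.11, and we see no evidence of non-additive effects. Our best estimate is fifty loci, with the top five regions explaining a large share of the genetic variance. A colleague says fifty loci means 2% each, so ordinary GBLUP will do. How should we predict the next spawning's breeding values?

That 2% average hides what matters. Each locus contributes 2p(1−p)a², where p is allele frequency and a is its effect, so a handful out of fifty can dominate, as your top regions suggest. A random forest can exploit this, while GBLUP's equal marker variances cannot. A tuned forest may therefore predict better despite additivity, particularly with a reference set and heritability like yours.

First, simulate your population with nested sets of 50, 100 and 5,000 loci, and see which resembles the variance your top regions explain. This is the decisive step, since extra loci erode forest accuracy and leave GBLUP nearly untouched.

Next, reserve one replicate for tuning. Give both models the same 20 further replicates, and score each by its correlation with true breeding values in the following generation. Divide the standard deviation of the paired differences by √20 to get the standard error of their mean.

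Adopt the forest only if it leads in the plausible scenarios, as the livestock simulation evidence may not transfer to oysters. Include Bayesian variable selection too, since it also benefits from few loci.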